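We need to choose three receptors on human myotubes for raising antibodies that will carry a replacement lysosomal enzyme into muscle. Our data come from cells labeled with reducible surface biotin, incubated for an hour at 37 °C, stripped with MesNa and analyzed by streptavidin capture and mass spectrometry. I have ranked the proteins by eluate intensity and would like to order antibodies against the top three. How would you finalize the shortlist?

Hold the order until you know that those receptors enter the cell. An abundant, stationary protein can rank highly on the biotin that stripping leaves behind.

1. Measure unstripped, never-warmed stripped, and warmed stripped samples. For each candidate, estimate r as cold signal over total, and f as warmed minus cold over total. The misleading portion is r(1 − f)/[f + r(1 − f)].
2. If that could reorder your shortlist, repeat with masking. After stripping and quenching, give intact myotubes 30 minutes at 0–4 °C in 25–50 µg/mL free streptavidin in PBS with 1% BSA. Wash five times before lysing, since leftover streptavidin hides internalized label.
3. Validate the mask, because evidence is thin and labs' results vary. Cold controls should stain like unlabeled cells, while warmed cells should stay bright inside.
4. Deduct the identically prepared cold control from every peptide and set aside candidates near background.

Choose receptors with both a large corrected internal amount and good uptake relative to their surface pool. Confirm lysosomal delivery separately, since this assay misses recycled or degraded protein.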